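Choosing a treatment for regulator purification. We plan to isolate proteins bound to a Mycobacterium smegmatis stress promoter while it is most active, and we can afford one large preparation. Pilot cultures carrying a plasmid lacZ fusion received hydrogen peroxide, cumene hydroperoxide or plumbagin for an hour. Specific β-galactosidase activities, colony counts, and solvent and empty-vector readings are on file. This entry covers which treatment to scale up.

1. Hold off choosing the largest activity ratio. Oxidants can inactivate LacZ and may hinder translation, so the best inducer can look weakest. The controls on file cannot detect this, and washing cells does not reverse it.

2. Incubate extract from untreated, LacZ-expressing cells with each dose or its solvent for an hour, to test enzyme that is already made. Include oxidant-only blanks. Withhold reducing agents until the assay, because they can quench oxidants. Retention is treated activity divided by solvent activity. Evidence for direct inactivation is thin and low doses may be harmless, so test your own.

3. Expose cells carrying a constitutive or operator-deleted fusion identically. Measure lacZ mRNA as well as activity, since even this promoter may respond. A fall in activity relative to mRNA indicates interference.

4. Accept enzyme readings only where neither test shows a loss beyond replicate scatter. If an agent fails, reduce its dose and retest, or compare every agent by quantitative RT-PCR.

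5. Collect RNA and extract from the same flasks, using at least three independent cultures, so the readouts are paired. Quantify lacZ, the native transcript and 16S rRNA. Confirm that 16S stays steady, and include reactions without reverse transcriptase to reveal plasmid DNA.

6. Calculate ΔCt = Ct(target) − Ct(16S). With near-perfect efficiency, mRNA fold = 2^(ΔCt control − ΔCt treated). Enzyme fold is treated over control specific activity, after subtracting background.

7. Record both without adjustment. Dividing by retention is invalid because exposure inside cells differs. The gap between readouts is no correction factor either, since stable, older LacZ compresses induction and plasmid promoters can behave differently from chromosomal ones.

8. Scale up the strongest inducer, letting mRNA decide any disagreement. Otherwise, you may spend the preparation on whichever oxidant was gentlest to the reporter.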